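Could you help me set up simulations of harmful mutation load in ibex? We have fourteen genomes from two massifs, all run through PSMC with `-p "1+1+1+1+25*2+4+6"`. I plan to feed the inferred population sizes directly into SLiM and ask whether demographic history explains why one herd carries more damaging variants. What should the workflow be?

Settle the input histories first, because your simulations will treat any false boom as real. Splitting the first interval, as you did, removes spurious peaks in some genomes and creates them in others.

Rerun every ibex with unsplit `"4+25*2+4+6"` and with `"2+2+25*2+4+6"`, changing nothing else. From the three curves, select for each animal the one that minimizes isolated recent spikes, scored as an interval's size divided by its higher neighbor's. Preserve broad rises. Simulate herd differences only if they also appear under a shared pattern, and check recent sizes with SMC++, since smoother need not mean truer.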